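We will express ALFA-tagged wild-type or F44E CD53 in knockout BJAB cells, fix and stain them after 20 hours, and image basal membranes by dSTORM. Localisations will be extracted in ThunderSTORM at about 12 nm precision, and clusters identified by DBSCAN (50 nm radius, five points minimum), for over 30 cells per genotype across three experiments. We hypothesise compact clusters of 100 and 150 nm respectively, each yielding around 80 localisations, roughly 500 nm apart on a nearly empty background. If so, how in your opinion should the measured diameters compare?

The first question is whether the fixed DBSCAN settings could dictate the sizes. A 50 nm search circle covers about 7,900 nm². Spreading 80 localisations over a 100 nm disc puts up to 80 in that circle, while a 150 nm disc gives about 35. At the cluster edges, these counts fall to roughly 30 and 15, still well above the minimum of five. The mutant would have to be about three times sparser before its edges began to erode. Gaps between clusters are roughly 350 to 400 nm, at least seven search radii, and the nearly empty background offers little to bridge them or pad their outlines. The settings thus sit comfortably between fragmentation and merging.

Localisation error broadens both clusters. A uniform disc has a standard deviation along each axis of a quarter of its diameter, here 25 and 37.5 nm. Adding 12 nm in quadrature gives equivalent diameters of about 111 and 157 nm. The ratio falls only from 1.5 to about 1.4, and a small ALFA nanobody adds just a few nanometres.

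Repeated blinking means that 80 localisations might represent only about 10 to 20 labels. Their nearest-neighbour spacing in the larger cluster would be roughly 15 to 25 nm, still within the search radius, so splitting should be occasional. Sparse sampling would make outline-based diameters somewhat smaller and noisier, but by a similar proportion in both genotypes. Isolated blinking molecules could register as tiny clusters, but the stipulated background leaves too few to dominate.

Under the hypothesis, F44E clusters should therefore measure clearly larger than wild-type clusters, at roughly 150 to 160 nm against 100 to 115 nm. Absolute values will shift somewhat with the definition of diameter, but a ratio of about 1.4 to 1.5 should be recovered with the planned analysis.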